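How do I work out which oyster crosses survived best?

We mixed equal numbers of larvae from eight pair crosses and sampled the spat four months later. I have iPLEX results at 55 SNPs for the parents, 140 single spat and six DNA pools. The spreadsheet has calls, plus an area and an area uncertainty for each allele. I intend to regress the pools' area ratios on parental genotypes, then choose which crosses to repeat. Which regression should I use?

Use nonnegative least squares, but fix the input frequencies first. An allele that isn't there often gets a little area anyway, which a regression can mistake for a contribution from a cross carrying it.

For every sample, take x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can pull scattered homozygotes together while leaving heterozygotes nearly unchanged. Drop assays where x + y is under about 3, replace remaining negatives with zero, and compute p = atan2(y, x)/(π/2) using radians.

Next, find each SNP's three genotype means among your called individuals. Map AA to 0, AB to 0.5 and BB to 1, interpolate the pools linearly, and clamp at the ends. You need all three because a BB mean can lie near 0.75, which no heterozygote-only adjustment repairs.

Now regress on each cross's parental mean frequencies, weighting SNPs by the squared Welch t-statistic between the clusters bracketing the pool. Rescale contributions to sum to one, and expect only rough shares from 55 SNPs. Subtraction's benefit to those shares is unproven, so check frequencies against individually typed pool members.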